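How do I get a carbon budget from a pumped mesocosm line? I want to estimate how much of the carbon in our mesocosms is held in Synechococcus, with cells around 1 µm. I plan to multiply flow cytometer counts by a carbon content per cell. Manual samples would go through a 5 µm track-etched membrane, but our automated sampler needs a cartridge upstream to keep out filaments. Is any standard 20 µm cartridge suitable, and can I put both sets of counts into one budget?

Best answer: Most people would fit the 20 µm cartridge and pool the counts, reasoning that anything passing 5 µm must pass 20. That could badly understate your carbon. With cultured Synechococcus, a third to a half of the cells go missing at that grade, presumably caught within the fibrous material. It happens with pleated as well as spun-bonded cartridges, while the membrane passes nearly everything. Any shortfall in your counts becomes the same proportional shortfall in carbon.

Begin with a 35 µm pleated polypropylene unit, which gives roughly 90% recovery of the cultured cells. Your mixed populations and your particular brand might be less obliging, so use actual mesocosm water to find out. Count it before filtration, pump a full sampling volume through the complete sampler at its usual rate, and count what arrives at the end. Do the same with the membrane, two or three times each, and compare the fractions recovered.

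Should the cartridge lag clearly behind, go coarser first, or change product, and recount to see if that helped. Merge the automated and manual counts only when the two routes recover about the same share.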